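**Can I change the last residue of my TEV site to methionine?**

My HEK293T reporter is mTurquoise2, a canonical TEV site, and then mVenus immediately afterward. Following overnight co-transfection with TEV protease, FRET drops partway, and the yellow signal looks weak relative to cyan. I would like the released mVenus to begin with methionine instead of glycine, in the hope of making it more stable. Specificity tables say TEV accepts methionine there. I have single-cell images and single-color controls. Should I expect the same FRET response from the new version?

**Best answer**

No. Expect the methionine version to stay close to the no-protease FRET level. Keep the glycine and insert a charged spacer after it.

Your partial drop is the warning. A site pressed against a folded protein such as mVenus can stay mostly uncut overnight, probably because access is poor. Specificity tables generally describe accessible substrates in vitro. When cutting is already slow, a penalty at P1′, the residue after the cut, shows up directly in your endpoint.

1. Work out how much is cut now. Correct each cell's FRET efficiency E for bleed-through and direct acceptor excitation, then calculate R = E(with protease)/E(without protease). Roughly 1 − R is cleaved. Treat a large R as intact reporter unless you can show otherwise.

2. Titrate the protease plasmid. If R keeps falling and cells differ widely, you have not reached a plateau. With first-order cleavage, a variant with relative rate f leaves R^f. Taking f as very roughly 0.1 for methionine, a reporter that is half cut would become less than a tenth cut.

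3. Add about ten residues of charged spacer, such as a linker containing FLAG, between the glycine and mVenus. This can give almost complete cleavage with much less protease. Compare old and new designs at the same subsaturating dose, since saturation conceals differences.

4. Follow the calibrated donor-to-acceptor ratio. A rise above one suggests degradation of free mVenus, which you can probe with a proteasome inhibitor. The spacer can also preserve that fragment, which was your original goal.

Accept the construct when a modest dose gives R near zero, little scatter between cells, and a ratio near one.

The evidence behind these estimates is narrow, and the proteasome's role is tentative. It is also unclear whether charge or distance matters more, or whether methionine works once a spacer is present, so run the titration in your own cells.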